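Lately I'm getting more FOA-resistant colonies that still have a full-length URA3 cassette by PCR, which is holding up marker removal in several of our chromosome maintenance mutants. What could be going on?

Most likely these are URA3 point mutants, which resist FOA but give a normal-sized PCR product. Chromosome maintenance mutants can favor them by raising the mutation rate or reducing the recombination needed for pop-out.

Restreak a few to single colonies, test on medium lacking uracil, and repeat the PCR with primers flanking the cassette.

1. If they are Ura minus with only the full-length band, URA3 is probably mutated, which sequencing will confirm. Screen several independent cultures, since one early mutant can dominate a culture.
2. If purification gives the pop-out band, the colonies were mixed or carried background cells. Purify before screening. If both bands persist, suspect a second copy of the locus, such as a disome, and use another isolate.
3. If they still grow without uracil, suspect weak FOA or, for a cassette near a telomere, silencing. Check that a URA3 control dies, and remake plates with 1 g/L FOA at a pH below about 4 if it doesn't. For silencing, try 5 mM nicotinamide.

If you used internal primers, they may simply be amplifying the native ura3-1 or ura3-52 allele.

For stubborn strains, transform a marker-free fragment with a few hundred bases of homology on each side, recover overnight, and select on FOA. Cutting URA3 with Cas9 helps further. For recombination-defective mutants, remove the marker in wild type and cross it in. In telomere capping mutants such as cdc13, a cassette within roughly 70 kb of a telomere may become single-stranded and hypermutable despite normal growth, so try growing and selecting those at 23°C.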